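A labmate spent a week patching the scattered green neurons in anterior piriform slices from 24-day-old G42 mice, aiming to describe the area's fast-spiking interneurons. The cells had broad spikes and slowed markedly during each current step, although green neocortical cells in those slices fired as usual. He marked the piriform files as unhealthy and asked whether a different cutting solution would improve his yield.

Changing solutions is unlikely to help, since the normal neocortical cells argue against bad slices. When a reporter labels few cells in a new area, it may be marking another kind of neuron. Adaptation is expected of piriform G42 cells, along with millisecond spikes, resistance around 450 MΩ and peak firing near 70 Hz. He should keep those files as a distinct population and target fast-spiking cells with PV-Cre. Those reference values have only modest support, so he should compare the two lines directly in piriform and stain for parvalbumin.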